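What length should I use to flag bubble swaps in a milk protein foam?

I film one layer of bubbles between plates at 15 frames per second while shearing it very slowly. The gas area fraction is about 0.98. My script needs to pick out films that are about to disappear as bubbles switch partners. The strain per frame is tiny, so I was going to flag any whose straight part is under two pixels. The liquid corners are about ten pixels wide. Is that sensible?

Measure where films start to collapse rapidly before you choose a number. Find swaps from changes in the neighbor list, then follow each lost film backward. Record its straight length, the width of the corners and the distance between corner centers. The point where gradual shortening becomes a plunge is your threshold.

Two pixels assumes that films shrink at the pace of the applied shear until the corners meet. Individual contacts can move far faster than the driving. In dense, confined emulsions, a flat section about one corner wide can vanish between frames. If your foam behaves similarly, films will last be seen near ten pixels, and your script will miss most events. That would not show that the protein makes bubbles sticky, because non-adhesive droplets do it too.

Treat ten pixels as a first guess. The evidence is limited to one emulsion system and the mechanism is unknown, so foam needs its own calibration. Film faster, shear slower, and see whether the onset length holds. Also remeasure gas fraction at the bubble midplane in each movie, since it sets corner size.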